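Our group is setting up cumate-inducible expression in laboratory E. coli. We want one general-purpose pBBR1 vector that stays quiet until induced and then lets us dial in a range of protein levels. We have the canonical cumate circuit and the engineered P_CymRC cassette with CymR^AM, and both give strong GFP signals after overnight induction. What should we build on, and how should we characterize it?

Most people would take the engineered cassette unchanged, expecting an evolved repressor to perform best. On pBBR1, however, it leaks more than the canonical circuit, even in E. coli, and its response to lower doses leaves a narrower range to tune. The repressor's two substitutions, S110G and A171V, each weaken the off state despite lying outside the DNA-binding domain. A171V matters more, and S110G only partly compensates for it.

1. Put serine back at 110 and alanine back at 171. Retain P_CymRC, the codon-optimized repressor gene and the rest of the engineered cassette. This is the step that matters most. The product is called CymR^GV, although its residues are wild type, and you can expect less leak than from either parent.

2. Run it beside both parents on an identical backbone in your strain. If the order is unexpected, exchange the residues in both directions to distinguish the protein from promoter and codon effects.

3. Test solvent alone and cumate from a few micromolar to around 200 µM, continuing upward if needed to reach a plateau. Express output as (fluorescence − blank fluorescence)/(OD600 − blank OD600). Assess the baseline, the maximum and the breadth of the graded region individually.

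4. Blot uninduced cells, then express an enzyme in a strain that lacks it and compare uninduced product with an enzyme-free control. GFP can miss leak that matters biologically. Expect some product even from the improved plasmid. If that is unacceptable, try one chromosomal copy and measure again.

5. Before physiological work, compare the empty circuit with the bare backbone, both with and without cumate, because the repressor can have effects of its own.

The ranking is supported on just one backbone in two species and could shift with copy number or repressor abundance. Keep CymR^AM for jobs where responding to very little cumate matters more than background.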